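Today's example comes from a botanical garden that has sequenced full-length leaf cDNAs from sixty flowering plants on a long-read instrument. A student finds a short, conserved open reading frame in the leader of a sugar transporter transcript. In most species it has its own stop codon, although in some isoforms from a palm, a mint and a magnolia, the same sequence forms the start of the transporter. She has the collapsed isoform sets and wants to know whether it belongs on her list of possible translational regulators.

Genes with real regulatory upstream ORFs can also make splice variants that join the uORF to the main protein. Such fusions can reach about a quarter of homologous transcripts and turn up in distant lineages. So if you reject her candidate because of the palm, the mint and the magnolia, your rule will throw out real regulators too.

Have her count instead. Take the transcripts matching both ORFs, at least ten of them. Call one fused if the uORF match lies inside its largest ORF, in any frame, and otherwise call it separate. Then compute fused / (fused + separate).

Now comes the part that matters most: she scores known regulatory uORFs the same way. For plant RefSeq transcripts, setting aside ratios of 0.3 or more keeps the known families. Her long reads sample isoforms differently, so she must check that her cutoff keeps them too, especially as the evidence near that line comes from one family.

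What if she lands just below it? Then the question is open, and she should compare native and frameshifted uORFs in a reporter.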